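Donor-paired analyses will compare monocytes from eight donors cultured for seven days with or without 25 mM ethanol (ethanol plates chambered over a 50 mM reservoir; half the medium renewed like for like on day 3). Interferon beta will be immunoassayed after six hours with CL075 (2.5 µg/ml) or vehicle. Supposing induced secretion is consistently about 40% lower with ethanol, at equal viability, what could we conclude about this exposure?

If this conclusion proved wrong despite good viability and vehicle controls, the unseen step would most plausibly be the exposure itself, since neither control measures ethanol. Ethanol escapes readily from unprotected plates at 37 °C, and a nominal week could become two brief pulses. Here, however, the chamber's reservoir supplies vapour that opposes that loss, and the day 3 feed renews the ethanol. Severe depletion would require a badly leaking chamber or an exhausted reservoir. A tight chamber could instead draw the wells somewhat above 25 mM. Either drift would alter the dose attached to the effect without creating a false difference, and assaying spent medium would establish the exact figure.

The chamber could also affect cells through humidity or gas exchange if controls were housed differently. To explain the result, that would have to cut secretion by 40% across donors while sparing viability. This is unlikely in a normally humidified chamber equilibrated with carbon dioxide, particularly with matched feeding. Equal viability also argues against simple toxicity.

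The supported conclusion is that seven days of ethanol exposure, at a nominal 25 mM maintained by a reservoir, reduces CL075-induced interferon beta secretion by about 40% in these donors' cultured monocytes. This indicates a dampened six-hour response to a mainly TLR8 stimulus. It does not identify the mechanism, which could involve signalling, differentiation or response timing, or establish the same effect in people who drink.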